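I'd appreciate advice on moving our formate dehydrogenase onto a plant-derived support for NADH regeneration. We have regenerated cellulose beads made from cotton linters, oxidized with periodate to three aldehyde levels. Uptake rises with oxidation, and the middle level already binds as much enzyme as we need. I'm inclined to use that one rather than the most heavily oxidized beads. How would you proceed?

Your beads come from cotton linters, so they are hydrophilic cellulose with essentially no lignin. That matters because lignin supports adsorb protein through their hydrophobic backbone. On those, cutting back reactive groups can cost much of the activity, probably by exposing that backbone, and I would advise heavy functionalization or a coating. Your support has no comparable surface to hide. Go ahead with the lowest oxidation level that binds enough enzyme, since further bonds may only distort it.

1. Load the middle-level beads at your working dose, for example 5 mg protein per gram, and finish coupling and washing by your normal procedure.
2. Find the yield from (offered activity − supernatant activity) / offered activity.
3. Measure the activity per gram of washed beads, and express bound specific activity as a fraction of the soluble enzyme's.
4. Run several regeneration cycles, checking the liquid for leached enzyme.

If specific activity disappoints, try briefer coupling or the least oxidized beads. Move to heavier oxidation only if you need more capacity or stability.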